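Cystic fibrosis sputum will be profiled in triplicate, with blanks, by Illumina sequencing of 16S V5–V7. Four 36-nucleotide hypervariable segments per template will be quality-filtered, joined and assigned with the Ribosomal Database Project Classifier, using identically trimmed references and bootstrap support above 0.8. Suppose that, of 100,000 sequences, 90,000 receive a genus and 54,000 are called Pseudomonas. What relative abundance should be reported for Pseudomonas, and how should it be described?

I have two possible denominators: 54,000 out of 100,000 is 54%, while 54,000 out of the 90,000 assigned to a genus is 60%. The unassigned sequences passed quality filtering, so I have no reason to treat them as absent. Using 60% for the whole sample would assume that they contain Pseudomonas in the same proportion as the rest, although classification success differs between taxa.

Could the short segments be hiding many Pseudomonas sequences among them? Even if all 10,000 were Pseudomonas, the figure would reach only 64%. With 144 hypervariable bases, identically trimmed references and a well-represented genus, I expect much less than that to be missed, and the bootstrap threshold should keep false calls few.

I also wonder how closely sequences track cells. Taxa differ in 16S copy number, ease of lysis and amplification efficiency, and DNA from dead cells counts too. These effects could shift the cell fraction appreciably, and triplicates would share them. They do not alter the sequence fraction, though, so they govern my wording.

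Assuming the blanks are unremarkable, I would report that Pseudomonas accounted for 54% of quality-filtered 16S V5–V7 sequences, with 10% unassigned at genus level. I might add that this is 60% of genus-assigned sequences, labelled explicitly. I would describe it as the dominant genus by relative 16S sequence abundance, without presenting it as a percentage of living cells, an absolute load or an identification of P. aeruginosa.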